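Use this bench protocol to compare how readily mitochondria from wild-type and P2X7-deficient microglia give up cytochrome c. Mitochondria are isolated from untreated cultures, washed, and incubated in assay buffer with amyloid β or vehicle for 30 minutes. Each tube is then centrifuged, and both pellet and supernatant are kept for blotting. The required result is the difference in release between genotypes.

A soluble fraction reflects release as long as the released protein stays in it. Intact microglia may violate this condition by exporting cytochrome c in microvesicles. These tubes contain isolated mitochondria, so the standard calculation applies.

1. Blot equal proportions of supernatant (S) and pellet (P), so that their signals can be added.
2. Confirm that S lacks COX IV, because stray mitochondria inflate release.
3. Calculate 100 × S/(S + P) and subtract the matching vehicle value to remove background leakage.
4. Compare genotypes across independent isolations, since preparations vary.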